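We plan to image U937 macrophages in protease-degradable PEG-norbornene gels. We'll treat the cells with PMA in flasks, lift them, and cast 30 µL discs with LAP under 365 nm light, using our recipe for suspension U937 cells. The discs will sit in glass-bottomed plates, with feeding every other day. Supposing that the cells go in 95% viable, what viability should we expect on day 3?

Your recipe was chosen for cells in one state, and you'll be applying it to another. Differentiation can change what a cell withstands, and a count taken before a stress can't reveal that. Here the recipe's record belongs to suspension cells, while the cells facing polymerization are freshly lifted macrophages. A forecast near 95% could therefore be much too high, leaving you little to image.

I can't give you a figure. THP-1 macrophages differentiated on plastic can survive poorly under photopolymerization conditions that their monocytes tolerate, probably because of radicals, although detachment or unsuitable adhesion ligands may contribute. Results differ between labs, and for U937 this is only a suspicion.

To settle it, split one culture. Take half through your plan, and encapsulate the other half untreated, adding PMA afterward. Count live and dead cells in confocal stacks on days 1, 3 and 7, and confirm macrophage markers in both groups. With THP-1, the default is to cast monocytes and then give 200 nM PMA for 72 hours inside the gel. Start from that order, checking that the dose suits U937.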